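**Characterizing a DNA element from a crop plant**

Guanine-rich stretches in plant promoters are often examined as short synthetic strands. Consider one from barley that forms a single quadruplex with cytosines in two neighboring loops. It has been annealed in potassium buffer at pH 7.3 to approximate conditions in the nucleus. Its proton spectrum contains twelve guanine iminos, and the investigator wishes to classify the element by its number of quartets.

Most people would divide twelve by four, then cool the sample to look for stragglers. Both steps can give three when the answer is four. Cytosines that pair across an outer quartet have a raised pKa, and their protonation exchange near neutrality can flatten that quartet's entire imino signal. The motion may persist at the lowest practical temperatures.

The more useful variable is pH. Keep the folded sample at 25 °C and acquire spectra near pH 4.5, 5.0, 5.8, 6.5, 7.2, 8.3 and 9.4. Never anneal between readings, because folding afresh can alter the conformer mixture.

Select the spectrum with the most complete imino intensity, which will probably lie below pH 6. Alkaline readings only corroborate it, as iminos there can be lost to solvent exchange. The number of quartets is A/(4a), with A the conformer's summed Hoogsteen imino area and a its mean resolved single-proton area. Cyclic H1–H8 NOEs provide confirmation.

This behavior is sparsely documented, and some quadruplexes instead change topology in acid. The count describes the neutral structure only when the aromatic fingerprint and conformer ratios survive titration.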